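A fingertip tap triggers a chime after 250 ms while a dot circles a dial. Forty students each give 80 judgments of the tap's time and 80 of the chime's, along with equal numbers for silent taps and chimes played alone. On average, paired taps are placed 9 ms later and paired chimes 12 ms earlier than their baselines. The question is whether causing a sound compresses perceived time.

Fit each student's individual reports with a wrong-event mixture, and compare it with null and causal-inference models. The need for this follows from how a report is produced.

Begin with sensation. Set the tap at zero and the chime at d. Baseline mean errors and variances fix the signals as A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO), with densities fA and fO. Reporting these faithfully gives the null model.

Now let the student report the wrong signal with probability p. Tap reports follow (1 − p)fA + p·fO, and chime reports follow the reverse. Taking expectations moves each mean inward by p(d + bO − bA). A p of 4% thus gives about 10 ms with perception unchanged. The means cannot settle the question, so keep reports near the other event, which help distinguish the models.

Alternatively, the student infers whether the signals are linked. Given expected delay μ, the discrepancy D = O − A − μ has variance V = vA + vO + s² under a link. Its likelihood L is the Normal(0, V) density at D, against 1/T for unrelated events. With a free prior c, Bayes' rule gives q = cL/[cL + (1 − c)/T]. Sharing the discrepancy by uncertainty gives A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q and raw signals otherwise. Model averaging weights integrated and raw values by q and 1 − q.

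Use s = 10 ms, T = 250 ms and μ = 0, freeing μ only with several delays. Approximate these likelihoods from about 100,000 simulated pairs.

Maximize each student's likelihoods and compare AIC, counting differences under about 2.5 as ties. Check parameter and model recovery with this delay and 80 trials per condition, since the causal variants can look alike. Report p, how many students each model fits best, and group results with and without those favoring false reports, planning that exclusion before fitting. Such a fit does not prove that a student has no binding.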